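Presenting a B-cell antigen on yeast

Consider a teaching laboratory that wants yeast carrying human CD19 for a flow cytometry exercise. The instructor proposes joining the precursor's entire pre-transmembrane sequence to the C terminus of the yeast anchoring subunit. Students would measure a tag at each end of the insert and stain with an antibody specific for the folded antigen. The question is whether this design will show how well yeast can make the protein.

This design understates what yeast can display. It includes the native signal peptide and a hydrophobic membrane-proximal segment, whose presence markedly dims both tags and nearly extinguishes conformational staining. In all likelihood, folding suffers along with display.

Before faulting the ectodomain alone, compare inserts with and without each segment, reading both tags and antibody binding in three independent inductions. Deleting both works best, although CD19's own limited stability still keeps antibody staining faint. The instructor should adopt P20 to P278, then mutagenize and sort it if the exercise needs bright conformational staining.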